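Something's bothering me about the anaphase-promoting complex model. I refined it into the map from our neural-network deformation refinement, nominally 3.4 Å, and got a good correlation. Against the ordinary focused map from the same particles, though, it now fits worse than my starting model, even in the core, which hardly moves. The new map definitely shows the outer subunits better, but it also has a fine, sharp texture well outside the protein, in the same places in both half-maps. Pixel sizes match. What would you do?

I'd set that model aside, because it has probably fitted artifacts. Matching solvent texture suggests the deformation network carried shared noise into both half-maps, which a tightly masked FSC can hide.

1. Rigid-body fit both models into the focused map to exclude a simple offset.
2. Compare both reconstructions' unmasked half-map FSCs out to Nyquist. A high-resolution bump or plateau unique to the deformation map suggests overfitting, so distrust detail from there on.
3. Check whether training used all particles. If so, rerun with independent training per half-set, as DynaMight supports, and smoother deformations. See whether the shared texture disappears.
4. Refine your starting model's core against one focused half-map and validate against the other.
5. Place the outer subunits as rigid bodies in the deformation map, filtered to their local resolution and well short of any suspect correlation, perhaps to 6 to 8 Å.
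6. Refine the complete model against the focused map with reference restraints.

If the filtered density is unconvincing, use focused or multibody refinement for the periphery and report those resolutions.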